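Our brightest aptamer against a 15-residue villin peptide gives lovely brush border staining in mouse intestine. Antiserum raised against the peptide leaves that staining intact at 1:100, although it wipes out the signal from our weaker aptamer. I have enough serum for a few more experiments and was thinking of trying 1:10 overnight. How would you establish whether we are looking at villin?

Staining can persist when antibodies crowd onto one part of a peptide and the aptamer binds another. Stronger serum would not fill that gap, so spend yours on protein A beads. Prepare antibody-coated beads with and without peptide, wash, and measure binding of each aptamer by real-time PCR. Peptide-dependent recovery of only the bright aptamer supports separate epitopes. Then stain intestine with it premixed with a 50-fold molar excess of recombinant villin. Fading supports villin recognition if an unrelated aptamer is unaffected. Knockout intestine would provide firmer evidence.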